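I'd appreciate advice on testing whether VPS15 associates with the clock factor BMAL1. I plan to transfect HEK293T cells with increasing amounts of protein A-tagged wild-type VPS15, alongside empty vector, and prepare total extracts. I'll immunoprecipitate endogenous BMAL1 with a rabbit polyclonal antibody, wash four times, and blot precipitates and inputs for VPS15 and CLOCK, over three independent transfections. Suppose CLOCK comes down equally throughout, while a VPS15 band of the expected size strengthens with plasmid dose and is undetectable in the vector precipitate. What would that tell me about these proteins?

The protein A tag binds the Fc region of rabbit IgG tightly, so your antibody will capture tagged VPS15 directly, whether or not BMAL1 is attached. That alone predicts a band that strengthens with plasmid dose and is absent with empty vector. Four washes won't remove it, and steady CLOCK recovery only shows that the BMAL1 precipitation worked. The result would therefore tell you nothing about a VPS15–BMAL1 association.

Overexpression can force interactions, but that only becomes relevant once you have a specific signal. Switch to FLAG- or HA-tagged VPS15, and include nonimmune rabbit IgG and, ideally, BMAL1-depleted extract. If VPS15 recovery depends on BMAL1, confirm it with the endogenous proteins.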